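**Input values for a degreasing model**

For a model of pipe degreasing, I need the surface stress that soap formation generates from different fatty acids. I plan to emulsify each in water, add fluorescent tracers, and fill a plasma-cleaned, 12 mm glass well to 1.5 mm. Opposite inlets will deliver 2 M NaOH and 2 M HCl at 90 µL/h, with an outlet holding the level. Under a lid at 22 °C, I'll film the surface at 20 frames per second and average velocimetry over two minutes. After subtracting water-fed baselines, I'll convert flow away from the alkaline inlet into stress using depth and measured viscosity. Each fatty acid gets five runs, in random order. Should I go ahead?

Your conversion assumes that surface stress drives the flow, so it helps to size the alternatives. The well holds about 170 µL and each inlet adds 1.5 µL per minute. Pumping alone gives bulk speeds of only a few micrometres per second, which the water baseline covers. The lid limits evaporation, and neutralisation releases only about 3 mW, so thermal flow is probably secondary.

Density is harder to dismiss. The NaOH is roughly 8% denser than water and the HCl roughly 3%. The alkali will tend to sink and spread along the floor, drawing surface liquid back towards its inlet. At 1.5 mm depth, even a diluted 1% density contrast could drive a few tenths of a millimetre per second. Water feeds reproduce none of this, so buoyancy could mask or reverse a weak soap-driven flow.

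The chemistry also changes during filming. Two minutes delivers 6 µmol of base, about as much as all the fatty acid in a 1% emulsion, if that is near your loading. The acid balances this overall, but diffusion across the well takes hours, so the region near the alkaline inlet may become exhausted or saturated with soap. Meanwhile, just 1 mN/m across the well gives roughly 0.1 Pa and speeds of centimetres per second. That would spread soap across the surface in under a second, flattening the gradient. Your average could therefore blend poorly resolved bursts with slow convection, and mostly reflect reagent delivery.

I think the risk of misleading model inputs is high, so I would make two changes. Run the baselines in each emulsion with density-matched salt feeds, roughly 2 M and 0.8 M NaCl, as an approximate measure of buoyant flow. Then film from first contact at several hundred frames per second, deriving stress only from sustained intervals that clearly exceed that baseline.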